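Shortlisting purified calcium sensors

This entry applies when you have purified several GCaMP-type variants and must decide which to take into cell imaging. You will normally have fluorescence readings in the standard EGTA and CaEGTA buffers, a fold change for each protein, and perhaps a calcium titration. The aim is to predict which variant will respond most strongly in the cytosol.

1. Reject nothing on a modest difference in magnesium-free buffer. Millimolar Mg²⁺ can elevate calcium-free fluorescence severalfold without shifting saturation, and single mutations can change this greatly, so apparent equals may differ widely in cells.

2. Read equal protein concentrations, calcium-free and saturated, with and without 1 mM free Mg²⁺. Allow for chelation and match cytosolic pH, because the aim is to mimic cytosol, which holds roughly 0.5–1 mM.

3. Rank by R = Fsaturated/Fcalcium-free with magnesium, since this includes each variant's own baseline rise. Test 0.5–2 mM to check that the order is stable.

4. Fit Kd and the Hill coefficient n with magnesium, which can weaken apparent affinity. Because resting calcium c also raises the baseline, calculate θ = cⁿ/(Kdⁿ + cⁿ) and compare maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1 between variants.

5. Record saturated brightness, because a large ratio can belong to a dim protein.

6. Compare finalists in the intended cells with ionomycin and a physiological stimulus. The evidence covers few sensors, and gains vary between cell types.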